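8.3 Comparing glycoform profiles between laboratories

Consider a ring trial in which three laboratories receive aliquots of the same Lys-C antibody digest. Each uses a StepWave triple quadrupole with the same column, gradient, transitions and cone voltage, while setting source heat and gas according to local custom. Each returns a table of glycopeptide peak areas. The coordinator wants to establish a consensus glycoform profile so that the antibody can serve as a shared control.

Have each laboratory optimize desolvation temperature, desolvation gas flow and capillary voltage jointly against a direct measure of in-source fragmentation before pooling any results. A suitable measure is F = D/(D + P). Here P is the area of a sialylated glycopeptide, and D is the area, at that same retention time, of the species with one fewer sialic acid. The naturally occurring smaller species must elute separately, or a pure standard must be used.

Each site runs a three-factor factorial with repeated center points, fits both F and parent intensity, and selects a region of minimal F and sufficient signal. Cooler, slower gas generally helps most, with a smaller benefit from reduced capillary voltage.

Matching cone voltages seems to standardize the harshness of the measurement, yet sugars can apparently be lost during spraying and drying. Sites with identical voltages may thus understate sialylation by different amounts, and averaging cannot cancel errors that share a direction. All three could even obtain flat cone ramps while the loss continued.

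How widely this behavior extends beyond Lys-C Fc glycopeptides on the Xevo TQ-S is uncertain. Each site should therefore test cone and offset too, tuning them for sensitivity only if F is unaffected.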